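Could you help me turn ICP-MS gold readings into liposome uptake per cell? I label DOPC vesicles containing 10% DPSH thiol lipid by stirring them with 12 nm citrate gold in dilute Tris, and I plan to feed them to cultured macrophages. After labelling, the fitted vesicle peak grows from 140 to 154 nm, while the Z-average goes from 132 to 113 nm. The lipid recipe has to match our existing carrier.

Redo the labelling with the vesicles temporarily made positive by acid. Your lower Z-average suggests free gold, whatever the fitted peak does. The phosphate on DPSH makes the membrane repel citrate particles before thiols can bind them, so ICP-MS would largely report uptake of loose colloid.

Titrate liposomes at 9 mg/mL with 1 M HCl until their zeta potential is positive, possibly near pH 2. Never acidify the gold alone, as it aggregates within minutes. For a first attempt, add 100 µL of liposomes to 220 µL of stirring colloid (about 1 mM gold atoms), in 50 µL portions three minutes apart. Stir for two hours, dialyze overnight against cold Tris, and check the pH. The gold stays attached.

Accept the batch if its Z-average exceeds that of bare vesicles by roughly 15–45 nm, with polydispersity around 0.2 or lower and no extra peaks. Zeta potential cannot confirm attachment here.

Finally, verify that the label holds in culture medium, then divide gold per washed cell by gold per vesicle. This count includes surface-bound vesicles.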